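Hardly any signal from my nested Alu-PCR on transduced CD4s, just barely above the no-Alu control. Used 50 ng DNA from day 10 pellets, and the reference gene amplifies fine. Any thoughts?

My first bet is too few detectable integrants going in. Your 50 ng is about 7,500 cells, and only proviruses near an Alu amplify efficiently. A good reference Ct says little about that long first round.

The quickest check is ordinary vector qPCR on the same DNA, since by day 10 most copies in dividing cells should be integrated. Alongside it, run the nested assay on a polyclonal, stably transduced line diluted in untransduced DNA.

- If vector copies are low, use 250 to 500 ng in six or more replicates. For the next transduction, activate cells for 24 to 48 hours and raise the MOI or spinoculate. Take a day 3 pellet for Alu-PCR too, since CD4s expressing an HIV reporter may be outgrown by day 10.
- If the positive control fails too, check that the primers match your vector, since self-inactivating vectors lack most of U3 and retain little gag. Use a 3 to 4 minute extension and a polymerase suited to long products.
- If both reactions come up early, linear copying from the vector primer or unintegrated DNA is narrowing the gap. Try 12 to 20 first-round cycles and dilute at least tenfold before the second round.
- If only your samples fail despite plentiful vector, check for sheared DNA on a gel and extract more gently.

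If you only need copy number in the final culture, vector qPCR or ddPCR on expanded cells is easier, with a raltegravir control to show the unintegrated background.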